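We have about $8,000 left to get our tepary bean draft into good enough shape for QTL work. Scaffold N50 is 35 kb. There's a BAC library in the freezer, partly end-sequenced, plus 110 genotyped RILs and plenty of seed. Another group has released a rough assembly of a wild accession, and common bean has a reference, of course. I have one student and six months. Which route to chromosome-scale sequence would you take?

I'd reassemble with PacBio HiFi and anchor the contigs with your RIL map. Tepary is inbred and only about 650 Mb, so 30-fold coverage should give megabase contigs, whereas 110 RILs cannot order most 35 kb scaffolds.

- In months one and two, extract high molecular weight DNA from young, dark-treated leaves, ideally of a RIL parent, and order 20 to 30 Gb. Budget roughly $2,500 to $4,000, subject to quotes.
- In month three, assemble with hifiasm and realign your markers.
- In months four and five, anchor to the 11 linkage groups with ALLMAPS. Use common bean synteny at lower weight where recombination is scarce, and check joins with the existing BAC ends.

That leaves a month spare and money for Hi-C if large contigs stay unoriented, or for skim sequencing the RILs if you have only a few hundred markers. I wouldn't sequence more BAC ends. However dense, they skip neighboring 35 kb scaffolds and can build interleaved chains.

Before ordering, check the published chromosome-scale assembly of cultivated tepary G40001, which may be enough if you don't need your own parent's sequence. Ordering your draft against it with RagTag is also the nearly free fallback. Even the rough wild assembly may link neighbors, since its breaks should mostly differ from yours. Borrow order and orientation, never bases, and only then add BAC pairs and anchor. Either guide can hide rearrangements, so check against your map.

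Start phenotyping now, since QTL detection only needs the linkage map.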